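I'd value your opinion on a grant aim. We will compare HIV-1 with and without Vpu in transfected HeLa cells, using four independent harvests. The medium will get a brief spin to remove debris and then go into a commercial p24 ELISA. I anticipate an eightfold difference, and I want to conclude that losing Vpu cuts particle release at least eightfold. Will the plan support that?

Add pellet measurements before making that claim. Medium includes free p24, so your eightfold would describe supernatant antigen and would not set a minimum for particles. Pellets can show about 20-fold, but results differ between labs, so check yours.

Spin equal volumes from each harvest, then assay input, pellet and remainder in matched buffer. Make sure the amounts add up, and use cell-associated p24 to compare total production. If the mutant's pelletable share is higher, the pellet ratio will fall below eight. Commit to reporting both ratios, with recovery, if they differ.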